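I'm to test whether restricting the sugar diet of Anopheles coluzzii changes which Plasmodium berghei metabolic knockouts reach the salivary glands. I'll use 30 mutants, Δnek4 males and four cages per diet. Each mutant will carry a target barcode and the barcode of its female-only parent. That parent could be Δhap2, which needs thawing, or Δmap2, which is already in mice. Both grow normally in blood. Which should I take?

Calling these lines interchangeable means defining each by the one thing it was built to lose. Biological parts often serve several ends, so a single alteration can have consequences that get assigned to something else. Adding a sugar to cover one antibody site on HIV's envelope also blocks antibodies to the neighbouring site, and the first site gets credit for both.

My sterility mutation will still be present while the offspring develop in the mosquito, exactly when diet acts. Normal blood growth says nothing about that period. An erratic background could bury a dietary effect, or I might credit a target with a sensitivity that needs both deletions.

The evidence, though slim, separates the lines. Crossed to Δnek4, Δmap2 slips from a steady 50% of reads in blood to a lower, variable share in oocysts and sporozoites, with defective sporozoite development the suspected reason. So I'll thaw Δhap2. On both diets I'll pilot it through day 12 midguts and day 21 glands, dividing background reads by background plus target reads. I'll scale up only if the share stays near half and about as tight as in blood.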